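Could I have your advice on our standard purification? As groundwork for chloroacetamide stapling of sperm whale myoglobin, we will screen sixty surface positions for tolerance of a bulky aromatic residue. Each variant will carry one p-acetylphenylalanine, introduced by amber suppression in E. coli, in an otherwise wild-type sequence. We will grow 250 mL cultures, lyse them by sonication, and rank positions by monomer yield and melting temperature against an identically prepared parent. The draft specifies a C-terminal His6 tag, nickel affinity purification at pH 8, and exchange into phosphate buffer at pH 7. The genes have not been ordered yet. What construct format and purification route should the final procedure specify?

The ranking depends on the purified material being comparable, full-length myoglobin. Amber suppression also produces chains that terminate at the substituted position, but these lack a C-terminal tag. They could still copurify by associating with tagged protein or binding nickel through native histidines. Myoglobin is monomeric, however, so there is no subunit assembly to carry fragments along, and ordinary imidazole washes should remove weak binders, including nearly complete chains.

The tag might itself alter stability, but the C-terminus is exposed and the identically prepared parent carries the same extension. Local interactions at a few neighbouring positions would hardly justify sixty cleavage reactions. The chemistry is also undemanding, since the aryl ketone is stable at pH 7 to 8, myoglobin tolerates both conditions, and no chloroacetamide is yet present to react with histidines.

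Haem loading is the less secure assumption. Apomyoglobin melts well below the holoprotein, and nickel resin captures both. A strongly expressed parent could outrun the cellular haem supply while weakly expressed variants become fully loaded, making substitutions appear more benign than they are. Every preparation could still look red. Sperm whale myoglobin generally assembles well in E. coli, so this does not warrant routine reconstitution, and the spectrum used to measure concentration can reveal a discrepancy.

Yield will also reflect suppression efficiency at each codon context. That matters to the practical choice of a stapling site, while melting temperature separately reports structural tolerance. Cultures of 250 mL should supply enough protein for both measurements at most positions.

Specify the drafted C-terminal His6 construct, nickel affinity purification at pH 8 and exchange into phosphate at pH 7. Confidence in this route is high. To cover the risk of unequal haem loading, record the Soret-to-280 nm ratio and compare melting temperatures only between similarly loaded samples.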